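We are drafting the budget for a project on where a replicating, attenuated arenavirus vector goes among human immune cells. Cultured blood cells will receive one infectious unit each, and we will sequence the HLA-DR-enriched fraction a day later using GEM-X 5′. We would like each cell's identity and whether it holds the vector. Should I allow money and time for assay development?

You should need very little. The missing poly(A) tail makes bespoke primers look essential, yet ordinary oligo-dT priming finds this vector's RNA in around one monocyte in three under your conditions. Extra primers might reveal more, but you can start without them.

Do put the viral genes and transgene into your alignment reference, or you will count none of their reads. Check for stray RNA in exposed samples' empty droplets and lymphocytes, and describe positives as containing vector RNA, since they may not be productively infected. Budget for standard kits and one mock per donor.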